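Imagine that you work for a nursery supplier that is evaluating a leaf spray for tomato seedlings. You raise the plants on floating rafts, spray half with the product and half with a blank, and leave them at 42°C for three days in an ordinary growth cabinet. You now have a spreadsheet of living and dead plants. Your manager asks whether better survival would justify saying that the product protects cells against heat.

Before you answer, think about what a spray that merely closed stomata would do. A plant on a raft can still dry out if its leaves lose water faster than its roots deliver it. Slow that loss, and you may get survivors without making any cell more resistant to heat.

To tell these apart, you need four groups: sprayed and blank, each at about 65% humidity and near saturation. Choose an exposure that leaves some alive and some dead. Use around fifty plants per group, do it three times, and allow ten days of recovery. Follow leaf water content for at least a day and a half, since differences can emerge late.

Now subtract blank survival from sprayed survival at each humidity. If the benefit fades in saturated air, suspect water conservation. Whatever persists suggests additional protection.

Won't humid air stop the leaves cooling? Largely, yes, yet in young rice under prolonged heat, saving water can matter more. That rests on limited evidence, and tomato may differ, so measure leaf and solution temperatures before advising your manager.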